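A gut physiologist would naturally assume that quickly scraping and freezing the intestinal lining preserves its proteins. Yet the transporter LAT4 can end up too degraded to measure, probably because scraping breaks cells open and mixes them with digestive enzymes.

Similarly, a delicate drug metabolite can disappear during a long plasma extraction, although the drug's radioactive label is well recovered. It probably becomes another labelled metabolite, so the profile looks ordinary. In both cases, chemistry appears to outlast collection.

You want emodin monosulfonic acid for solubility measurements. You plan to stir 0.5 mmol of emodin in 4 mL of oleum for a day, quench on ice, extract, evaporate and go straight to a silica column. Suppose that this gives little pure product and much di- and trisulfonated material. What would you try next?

This plan also assumes that composition is fixed at collection, although reactive ingredients left together keep replacing early forms with later ones.

| Case | Early form | Likely driver | Later form |
|---|---|---|---|
| Intestine | Intact LAT4 | Proteases | Fragments |
| Plasma | Delicate metabolite | Long workup | Another metabolite |
| Emodin | Polysulfonic acids | Residual acid and water | Monosulfonic acid |

Only in the last row is the later form desirable, so hurrying throws away potential product.

The analogy cannot supply the endpoint, but for emodin it is known. Both di- and trisulfonated forms vanish within about three hours in acetonitrile/hexane at room temperature, leaving essentially one monosulfonic acid. Repeat the reaction and stir the whole crude that way, without neutralising. Check both layers and any solid by NMR after one and three hours. Once no polysulfonated signals remain, run the column in 10:1 ethyl acetate/ethanol.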